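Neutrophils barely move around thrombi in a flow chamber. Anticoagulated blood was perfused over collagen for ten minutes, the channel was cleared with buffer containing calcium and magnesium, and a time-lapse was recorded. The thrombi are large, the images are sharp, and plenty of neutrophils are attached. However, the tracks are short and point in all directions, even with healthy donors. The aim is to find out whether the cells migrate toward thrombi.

Clearing the channel is the usual way to get clean images, but it suppresses the migration you want to measure. Healthy neutrophils slow down and lose their upstream preference after washout, even with calcium and magnesium present. Stopping the pump does the same. Growing thrombi probably release attractants that trail downstream and fade once fresh platelets stop arriving.

Repeat the experiment with whole blood flowing until the last frame.

1. Coat with 0.2 mg/mL fibrillar collagen. Fibrinogen, fibronectin and von Willebrand factor are not substitutes.
2. Use hirudinated blood within three hours. Add 1 µM DiOC6 and 2 µg/mL Hoechst directly, so no rinse is needed.
3. Set the wall shear rate γ to 100 s⁻¹ using Q = γwh²/6, where w is channel width and h is height. A 2 × 0.1 mm channel takes 20 µL/min, so load 0.6 mL plus dead volume.
4. Allow ten minutes for thrombus formation, then film for twenty without changing the fluid or the rate. Do not assume platelet-poor plasma can replace blood.
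5. Outline the thrombi at successive times, and separate crawling from rolling by inspecting tracks and speed distributions.
6. Measure speed, each step's angle to the flow, and distance from cell center to the nearest thrombus edge.
7. For each donor, compare those distances with equally many random tracks of matching length and speed, started at random positions in the same field.

Healthy cells should now favor the upstream direction and lie closer to thrombi than random tracks, although individual cells wander and an occasional donor shows no clear proximity. If direction is still missing, check blood flow, shear and thrombus growth first.

The attractant is unidentified, and the washout evidence rests on few donors and a rinse at higher shear. Run a separate washed channel to see how much your own cells slow.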